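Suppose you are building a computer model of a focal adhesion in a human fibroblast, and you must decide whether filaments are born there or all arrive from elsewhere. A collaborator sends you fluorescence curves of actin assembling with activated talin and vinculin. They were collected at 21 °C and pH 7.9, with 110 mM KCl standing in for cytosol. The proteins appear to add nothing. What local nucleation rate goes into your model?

These curves arise as nuclei form and grow into filaments. Salt weakens the proteins' grip on actin, while warmth and lower pH favor assembly. Your collaborator copied only the cell's salt, so entering zero could delete a real pathway. Request curves at 37 °C, pH 7.0 and 100 mM KCl together, plus an activity check at 20 °C, pH 7.8 and 25 mM KCl. Compare each maximum slope with its own actin-only control. Then obtain your rate by counting filaments with profilin present, which greatly reduces nucleation. Treat it as provisional, because the evidence comes from permanently activated mutants.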